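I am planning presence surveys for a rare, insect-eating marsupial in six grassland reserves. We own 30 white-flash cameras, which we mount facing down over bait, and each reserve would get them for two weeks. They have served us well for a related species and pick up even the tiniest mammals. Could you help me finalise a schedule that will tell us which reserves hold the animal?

Before fixing the schedule, measure how often your cameras detect this species where it definitely lives. An animal can largely ignore stations that its relatives and neighbours visit freely. For Julia Creek dunnarts, such cameras can be about ten times less effective per night than box traps. Results elsewhere are mixed, and cameras win for many species, so test yours.

1. Alternate cameras and box traps on the same occupied grids, removing camera bait during trapping.
2. For each method, divide independent target detections by working trap-nights to get p. Require ten-minute gaps between camera events.
3. Calculate the chance of detecting residents as P = 1 − (1 − p)^n. Your n is 420 per reserve. For 95%, you need ln(0.05)/ln(1 − p) nights.
4. Repeat with Poisson limits on the count, and with ambiguous images included.
5. Choose the better method, checking whether other animals are filling the traps. Spread effort across sites and sessions, because patchy or sparse populations make P optimistic.
6. Report P for every reserve without a detection, and call the survey inconclusive wherever P is low.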